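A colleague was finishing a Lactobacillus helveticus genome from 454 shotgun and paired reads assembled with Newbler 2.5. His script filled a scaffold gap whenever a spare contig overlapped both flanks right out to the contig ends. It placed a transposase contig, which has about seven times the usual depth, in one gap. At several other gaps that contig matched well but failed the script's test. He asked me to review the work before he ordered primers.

Revisit the rejected matches first. That contig pools about seven copies, and its tips can run into DNA flanking just one. At the other copies, true overlaps stop short, so your script discards them.

Search each flank's gap-facing 1,000 bases against all contigs with BLASTN. Accept correctly oriented hits extending into the gap, starting at identity above 95% and E-value below 1e-10 over the aligned segment alone. Inspect each disagreeing repeat tip, cut it off, and keep the flank's sequence. Then merge, counting overlaps once. Simply concatenating would duplicate bases and import another locus's DNA.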